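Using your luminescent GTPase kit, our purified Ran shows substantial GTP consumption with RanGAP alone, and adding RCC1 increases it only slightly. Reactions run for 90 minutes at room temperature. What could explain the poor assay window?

Most likely, Ran is exchanging nucleotide without RCC1, or the reaction has run too far to show a difference. With RanGAP alone, Ran should largely stall in its GDP form.

1. Free magnesium may be too low. EDTA in the reaction or protein buffers can accelerate spontaneous exchange. Check their compositions and provide about 5 mM MgCl2 in excess of chelator.
2. GTP may be nearly exhausted. High Ran concentrations and 90 minutes allow background to accumulate. Sample at 10, 20, 40 and 90 minutes, titrating Ran from 0.1 to 1 µM with 5 µM GTP.
3. A preparation may contain contaminating nucleotidase. If RanGAP consumes GTP without Ran, repurify it by ion exchange or gel filtration. Check Ran likewise.
4. RCC1 may be limiting or inactive. Titrate a fresh aliquot from 1 to 100 nM.

To separate these on one plate, run GTP alone, each protein alone, Ran plus RanGAP, and all three, with and without extra magnesium. Include a no-GTP blank. Because light reports remaining GTP, a Ran plus RanGAP signal near that blank means RCC1 has no room to show an effect. Aim for under 20% consumption without RCC1.

If background falls but stimulation remains weak, test RCC1 directly by mant-GDP exchange.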